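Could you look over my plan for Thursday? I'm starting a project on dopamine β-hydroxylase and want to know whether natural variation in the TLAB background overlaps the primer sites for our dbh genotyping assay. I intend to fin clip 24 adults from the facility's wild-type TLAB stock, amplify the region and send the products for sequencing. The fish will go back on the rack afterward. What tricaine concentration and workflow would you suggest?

Go with the usual 0.16 mg/ml tricaine and your facility's normal clipping procedure. In dbh work, the animals that call for something different are adult homozygous mutants. They often die after a clip at that concentration and come through at 0.08 mg/ml, although this is known only from informal observation. Your fish come from the wild-type stock, so the standard dose is appropriate whichever gene you plan to sequence.

Set out 24 numbered tubes and matching recovery tanks, and make up fresh buffered anesthetic. Put each fish in the bath, wait until it stops responding to touch, and take a small piece of the caudal fin. Move it straight into system water and watch for normal swimming. Clean the instruments between animals, because carried-over DNA could look like a heterozygous variant in your traces. Amplify with primers that lie outside the assay's binding sites, so that you can read both sites in full.

Revisit the dose when you come to clip adults that could be dbh−/−. On Thursday, use 0.16 mg/ml for all 24.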